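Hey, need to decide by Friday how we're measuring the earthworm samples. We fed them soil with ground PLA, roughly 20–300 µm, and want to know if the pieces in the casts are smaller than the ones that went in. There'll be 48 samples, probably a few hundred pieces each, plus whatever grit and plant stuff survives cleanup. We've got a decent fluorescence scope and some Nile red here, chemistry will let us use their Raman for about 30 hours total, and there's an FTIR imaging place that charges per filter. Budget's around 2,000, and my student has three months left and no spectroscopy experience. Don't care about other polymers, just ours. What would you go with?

I'd size everything with Nile red and use the Raman to check that you're counting PLA. Thirty hours is tight for a beginner covering 48 samples, and FTIR imaging is unlikely to fit at about 40 per filter.

- Clean up with 15–30% hydrogen peroxide at room temperature, then separate in sodium iodide at about 1.6 g/mL. Avoid strong alkali, which attacks PLA.
- Start with 10 µg/mL Nile red in ethanol for 30 minutes, rinse, and image whole filters under blue excitation. Fix the exposure and ImageJ threshold, since glow inflates sizes.
- Check 30–50 particles on each of ten filters by Raman, including small and dim ones. Try 785 nm to limit dye fluorescence.
- Process PLA-free casts to measure false positives, and spiked casts to reveal breakage or size-dependent losses.
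- Put the dosed soil through identical processing as your baseline, and compare sizes using each worm container as the replicate.

Pilot a spiked and an unspiked cast before Friday. If plant debris gives more than about 10% false positives, add a cellulase step or Calcofluor counterstain. Failing that, spend the budget on FTIR for a balanced subset.

Smaller pieces in casts could also mean the worms avoid large ones, so keep the leftover soil and look for an excess of pieces below your starting size range.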